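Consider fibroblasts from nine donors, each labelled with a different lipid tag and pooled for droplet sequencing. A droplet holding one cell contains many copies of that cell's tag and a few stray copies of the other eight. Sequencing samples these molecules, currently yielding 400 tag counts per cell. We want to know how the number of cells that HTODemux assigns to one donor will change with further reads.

Any second positive tag makes a doublet call. If each stray tag independently passes with probability f, singlets are miscalled with probability 1 − (1 − f)⁸, about 8% at f = 1% and 28% at f = 4%. Depth may raise f by making contamination resemble signal. This untested mechanism would explain why extra reads can worsen HTODemux and GMM-Demux.

Above roughly 100 counts per cell, therefore, prefer demux_tags or deMULTIplex2. Nine equal samples should show 8D/9 doublets, where D is the total rate predicted from loading. Check for departures in either direction, and for excess unassigned cells, before buying reads.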